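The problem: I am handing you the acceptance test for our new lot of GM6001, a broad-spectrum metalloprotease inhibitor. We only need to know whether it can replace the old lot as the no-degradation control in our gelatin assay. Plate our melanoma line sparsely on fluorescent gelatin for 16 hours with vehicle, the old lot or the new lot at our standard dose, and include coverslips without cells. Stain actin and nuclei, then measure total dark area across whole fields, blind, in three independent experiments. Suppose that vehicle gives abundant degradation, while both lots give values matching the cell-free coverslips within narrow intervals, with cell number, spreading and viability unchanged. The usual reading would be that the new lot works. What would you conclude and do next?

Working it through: The decision is whether the new lot gives a no-degradation control in this assay at the standard dose. A false pass would require dark area to vanish for some reason other than blocked degradation, or real degradation to go unseen.

Toxicity or poor attachment could remove the signal, since dead or rounded cells digest little gelatin. However, cell number, spreading and viability are unchanged, so that explanation fails. An insensitive batch of gelatin or an inactive culture could also make every condition look clean, but vehicle gives abundant degradation in the same experiments. Scratches and uneven coating could mimic digestion, and the cell-free coverslips measure exactly that background.

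The analysis could miss degradation if it counted only holes beneath cells, because melanoma cells can move away from their tracks over 16 hours. Measuring whole fields captures those tracks. Cells might also pull gelatin aside mechanically or digest it with proteases that GM6001 does not inhibit. Either would tend to leave dark area above the cell-free level, and no such excess appears. The narrow intervals matter here, because they show that any residual effect is small, whereas a merely nonsignificant difference would not.

One possibility remains, which is that the new lot is somewhat less potent and the standard dose is high enough for both lots to reach the floor. These data cannot exclude that. It would matter for a dose-response study or for work at a lower concentration, but the intended use is this dose, cell line and duration, all of which were tested directly. A titration would therefore not change the decision. Likewise, the test does not identify which metalloprotease is responsible, and a no-degradation control does not need to.

The usual reading holds with high confidence, supported by blind measurement, three independent experiments and a direct comparison with the old lot. The new lot should be recorded as accepted and put into use as the no-degradation control at the standard dose, with no further testing.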